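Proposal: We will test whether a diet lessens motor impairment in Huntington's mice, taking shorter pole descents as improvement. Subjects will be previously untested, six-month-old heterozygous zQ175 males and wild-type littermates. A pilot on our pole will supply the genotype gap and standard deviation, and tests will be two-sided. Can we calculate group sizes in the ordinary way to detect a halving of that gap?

Review: The calculation rests on a stopwatch reading meaning what you think it does. If some other behaviour trims the time, animals prone to it will look healthier than they are. BACHD and young N171-82Q mice can descend faster than controls despite impairment, perhaps through poor braking, so rescue in them might mean slowing down.

For your endpoint to run backwards, the mutants would have to be the quicker group. Heterozygous zQ175 mice at six months are expected to be slower, so shorter times move them toward wild-type. Laboratories do report mixed pole results, but your existing pilot already checks the gap.

Proceed as written. For 80% power at a two-sided alpha of 0.05, use about 16σ²/(0.5Δ)² mice per group, where σ is the pilot standard deviation and Δ the genotype gap.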